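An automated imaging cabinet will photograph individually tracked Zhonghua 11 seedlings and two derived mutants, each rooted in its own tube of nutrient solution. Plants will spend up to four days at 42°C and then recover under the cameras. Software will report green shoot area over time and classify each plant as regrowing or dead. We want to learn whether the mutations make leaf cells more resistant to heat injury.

The cameras will record a shoot killed with the help of dehydration just as they record any other dead shoot. Over days at 42°C, Zhonghua 11 loses shoot water even with its roots covered. It survives better in saturated air, which also erodes the advantage of a mutant that saves water. Images from one cabinet setting would leave these contributions mixed.

1. Assign all three genotypes to replicated runs at 65% and 100% relative humidity, keeping tubes topped up and logging leaf and solution temperatures.
2. Classify survival ten days after heating ends. Lengthen the exposure if humid runs leave almost everything alive.
3. Reserve tubes for destructive sampling through 36 hours, since green area does not measure hydration. Weigh leaves at harvest, after soaking overnight, and after drying. Divide harvest minus dry weight by soaked minus dry weight, and multiply by 100.
4. Compare each mutant's survival margin between humidities.

Send mutants with wetter leaves and a margin that narrows at saturation for water-loss studies. Advance those retaining a margin at comparable hydration to cellular injury assays.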